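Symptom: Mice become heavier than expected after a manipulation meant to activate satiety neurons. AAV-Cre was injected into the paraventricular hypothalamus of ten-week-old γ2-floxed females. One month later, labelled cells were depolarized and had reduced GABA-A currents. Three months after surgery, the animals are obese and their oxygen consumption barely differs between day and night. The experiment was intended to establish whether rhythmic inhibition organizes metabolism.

Likely cause: The nucleus may have degenerated. Adult γ2 deletion can resemble clean disinhibition at one month, then kill neurons over the next two. Acute activation suppresses feeding, whereas a lesion produces these symptoms. Healthy developmental knockouts do not exclude this, because they may compensate.

Check: Collect brains now, and from further animals at about four and eight weeks. Stain for cleaved caspase-3 and count neurons with NeuN or Nissl, without relying on the viral label. Include Cre-injected wild types to reveal vector toxicity. Recordings cannot settle the matter because they sample survivors. Compare the onsets of weight gain and degeneration yourself, as the contribution of death to obesity is unmeasured.

Remedy: If neurons are lost, stop attributing the late phenotype specifically to signaling. Combine the floxed allele with a Rosa26 lox-stop-lox γ2 copy and give Cre to adults. Before interpreting their metabolism, verify steady, near-normal protein at four clock times, persistent inhibitory currents that match between day and night, and intact neurons at the final measurement.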